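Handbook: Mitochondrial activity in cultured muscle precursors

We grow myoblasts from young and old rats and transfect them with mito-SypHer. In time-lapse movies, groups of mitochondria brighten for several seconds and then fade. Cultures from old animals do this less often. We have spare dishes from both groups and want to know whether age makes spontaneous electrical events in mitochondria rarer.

Each flash is a pH response to a brief depolarization. Old cells could lose that response while depolarizing normally, so flash counts cannot answer the question.

1. Add TMRM and image it (561 nm) together with SypHer (488 nm), at least once per second at 37°C. Matching events requires both signals from the same cell.
2. Find abrupt, reversible losses beyond baseline noise in TMRM alone, counting each synchronous region once. This captures events that never flash.
3. Inspect SypHer at those sites to exclude focus drift. Score a rise above noise starting within about one frame as coupled.
4. Report depolarizations per minute and coupling (coupled events divided by all depolarizations) for each cell. The first reflects initiation and the second reflects the pH response. Gather roughly 60–200 events per age group over at least three experiments.

Results differ among laboratories, so test this in your myoblasts. Confirm that both groups have adequate signal in both channels and that untreated young cells show coupling of around 90% or more.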